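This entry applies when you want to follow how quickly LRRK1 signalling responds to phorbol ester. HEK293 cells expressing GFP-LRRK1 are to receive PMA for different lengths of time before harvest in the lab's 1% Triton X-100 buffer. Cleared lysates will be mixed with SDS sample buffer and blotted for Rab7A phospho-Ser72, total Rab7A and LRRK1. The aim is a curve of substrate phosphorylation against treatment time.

The Rab7A in this experiment is phosphorylated inside the cells, before any detergent arrives. That makes the usual Triton buffer appropriate. The need for 0.3% CHAPS arises when LRRK1 is immunoprecipitated for a kinase reaction, because GFP-LRRK1 from HEK293 cells is less active after preparation in 1% Triton despite similar recovery. Here the enzyme has no work left to do after lysis.

1. Seed matched dishes for every time point, with vehicle controls and cells expressing kinase-inactive LRRK1. These reveal the resting signal and the phosphorylation that occurs without active GFP-LRRK1.
2. Add 160 nM PMA at staggered times, including a 30-minute treatment. Staggering lets you harvest the dishes together and handle them alike.
3. Rinse with cold PBS and lyse on ice in 1% Triton buffer containing protease and phosphatase inhibitors. The inhibitors preserve the protein and the phosphate already attached to it.
4. Clear the lysates, measure their protein concentrations and promptly denature equal amounts in SDS sample buffer, which prevents further enzymatic change.
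5. Blot for phospho-Ser72 Rab7A, total Rab7A and LRRK1, keeping the signals in their linear range. Saturated bands would flatten the response.
6. Divide phospho-Rab7A by total Rab7A in each lane to allow for differences in substrate loading. Check that LRRK1 expression is comparable between dishes.
7. Hold the detergent constant across all repeats. Triton extracts roughly twice as much total and phosphorylated Rab7A from HEK293 cells as CHAPS or digitonin, so raw bands from different buffers cannot be compared.
8. Plot each ratio relative to its vehicle control, and read the timing of the response directly from this Triton series.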